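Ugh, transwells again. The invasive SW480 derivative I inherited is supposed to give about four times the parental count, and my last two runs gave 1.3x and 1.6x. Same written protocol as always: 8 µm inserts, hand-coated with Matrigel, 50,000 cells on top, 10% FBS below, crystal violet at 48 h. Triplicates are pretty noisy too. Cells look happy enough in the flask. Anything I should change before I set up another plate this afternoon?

Change the coating first, since uneven Matrigel is the likeliest source of noisy triplicates and can flatten a real difference. Use precoated inserts if you have them. Otherwise, make one ice-cold dilution for the whole plate, typically 200 to 300 µg/mL, add 100 µL per 24-well insert with chilled tips and let it set level at 37°C for two hours. Go by protein concentration, because the same dilution from a new lot can give a different barrier.

The derivative may also have drifted, as selected invasive lines can lose their edge with passage while looking perfectly happy. Check your raw counts against the old runs before you start. A rise in parental counts suggests a thin or patchy coat, a fall in both suggests thick gel or a weak gradient, and a fall in the derivative alone points to the cells. Thaw the earliest vial today either way, and find out whether the previous owner periodically reselected it.

For this plate, harvest both lines at similar subconfluence, wash out the serum and seed a well-dispersed suspension in serum-free medium with 0.1% BSA. Check for bubbles under the membranes. Add uncoated inserts for each line, plus ordinary wells in the same medium to catch differences in seeding or growth. At 48 hours, swab the tops thoroughly and count five fixed fields or the whole membrane.

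If the replicates tighten and the fourfold difference returns, carry on. If they tighten around 1.5x, stop adjusting the assay, particularly if the uncoated inserts show little difference too. Test for mycoplasma and compare the fresh thaw after two or three passages. Should that also fail, confirm identity by STR, then reselect by expanding cells that cross Matrigel for several rounds and bank plenty of vials.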